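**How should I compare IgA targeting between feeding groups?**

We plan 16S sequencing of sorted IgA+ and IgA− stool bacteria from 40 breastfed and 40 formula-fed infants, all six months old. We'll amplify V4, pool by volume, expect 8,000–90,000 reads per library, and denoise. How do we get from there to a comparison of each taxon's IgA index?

**Best answer**

Age is the usual worry, but your infants are matched. I'd look instead at how your score combines two measurements made with unequal effort.

Whatever else moves a score can pass for the thing being scored. In games that reward partners for pressing a button together, pairs who merely race seem well coordinated, because fast reactions are naturally alike.

Your equivalent of racing is lopsided sequencing. If one feeding group has more of it, you could report false targeting differences or miss real ones. The mechanism and direction aren't established.

The index can depend on the raw depth difference between paired fractions even after both are rarefied equally. So first record log2(IgA+ reads / IgA− reads) for each infant. Then rarefy, calculate the index, and test that ratio by PERMANOVA. Include it alongside group and batch in each taxon's model, and distrust hits that vanish on adjustment.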